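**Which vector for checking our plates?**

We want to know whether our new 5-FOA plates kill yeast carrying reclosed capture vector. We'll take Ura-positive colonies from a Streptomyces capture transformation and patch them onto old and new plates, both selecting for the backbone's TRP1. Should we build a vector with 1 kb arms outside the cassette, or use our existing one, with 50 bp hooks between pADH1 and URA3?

**Best answer**

Escape by plasmid loss is covered by your tryptophan selection. Homology squeezed into a selection cassette does catch the eye, because hooks that short can give no captures, probably through poor recombination. When the cluster is the goal, long external arms are a sensible default.

However, that weakness matters only if your answer depends on recovering the insert. Your hooks may well capture badly, but you will be testing cells already chosen for expressing URA3. Their response to 5-FOA doesn't depend on how many others caught a cluster.

Use the existing vector. Patch the same colonies onto both batches, and accept the new plates if they prevent growth.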